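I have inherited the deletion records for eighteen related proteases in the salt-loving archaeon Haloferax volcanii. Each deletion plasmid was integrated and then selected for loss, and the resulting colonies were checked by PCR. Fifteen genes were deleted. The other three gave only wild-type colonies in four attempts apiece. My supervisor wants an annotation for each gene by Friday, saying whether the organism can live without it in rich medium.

A deletion that kills the cell and a construct that recombines badly can leave identical records. Four attempts help rule out bad luck, but an unsuitable flank would have been unsuitable all four times.

How much should I read into these three, then? If essential genes always fail, the chance that a failure is essential is p / [p + (1 − p)f], with p the essential fraction and f the failure rate for dispensable genes. Overlapping proteases suggest a low p. Supposing p is 0.05 and f is 0.2, I get only about 20%. That f would also produce three or four failures among eighteen dispensable genes. Both inputs are guesses, so I'll check how often our protocol misses genes known to be deletable.

Friday's table will say "Undetermined (no deletion recovered)" for all three, and I won't count them as essential. Next I'll look for verified deletions elsewhere and build conditional strains for whatever remains. I'll write "Essential" only if confirmed inactivation stops growth while controls continue, preferably in independent clones.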